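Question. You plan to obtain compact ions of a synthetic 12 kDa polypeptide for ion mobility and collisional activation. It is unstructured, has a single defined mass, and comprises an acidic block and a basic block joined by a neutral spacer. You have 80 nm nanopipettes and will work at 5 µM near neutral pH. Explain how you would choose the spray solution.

Model answer. Overlapping chain lengths often confuse spectra of synthetic polymers, but this material has one mass.

Any buffer will be in vast excess, and abundance can turn a supporting ingredient's slight effects into large ones. Tris, for example, shortens the life of a reduced, protein-bound form of vitamin B12, possibly by reacting with it. Here, buffer ions could screen the attraction between the blocks and deplete the compact population.

In a disordered protein with attracting ends, raising ionic strength, even with ammonium acetate, produces extended, higher-charge ions, outweighing compaction by sodium adducts. For this polypeptide that remains a prediction. I would begin with 20 mM ammonium acetate and no NaCl, then compare 100 mM under identical spray conditions, weighting all charge states by intensity. If the dilute sample is more compact, as expected, I would take an intense, compact, low-charge precursor from it.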